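Large, uneven crystals form when too much peracetic acid is added to the norharmane coating used to image salicylate by mass spectrometry. A little additive strengthens the signal, but a modest excess is worse than none, probably in part because of those crystals. A helpful treatment can be pushed until it reduces the useful yield.

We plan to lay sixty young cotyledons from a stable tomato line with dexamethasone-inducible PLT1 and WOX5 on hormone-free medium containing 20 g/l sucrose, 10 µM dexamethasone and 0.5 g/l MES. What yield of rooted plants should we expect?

Whole explants receive an unbroken stimulus, with nothing milder for comparison, and formation processes driven that hard can overshoot their optimum.

| Part | Imaging | Tomato |
|---|---|---|
| Drive | Additive | Inducer exposure |
| Wanted product | Signal | Plants |
| Result of excess | Coarse crystals | Stalled embryos |

Expect masses of globular structures within four weeks, which fail to reach the cotyledonary stage and so supply no plants. Competition or excessive transgene expression may be responsible.

The imaging remedy is simply less additive, but weaker medium is untested in these lines. Local delivery has qualitative support, giving fewer embryos that can become plants. Equilibrate 10 µl alginate beads in liquid medium, load them with 10 µM dexamethasone, and place one on the upper surface of each explant on inducer-free medium. Harvest cotyledonary embryos and grow them on without inducer.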